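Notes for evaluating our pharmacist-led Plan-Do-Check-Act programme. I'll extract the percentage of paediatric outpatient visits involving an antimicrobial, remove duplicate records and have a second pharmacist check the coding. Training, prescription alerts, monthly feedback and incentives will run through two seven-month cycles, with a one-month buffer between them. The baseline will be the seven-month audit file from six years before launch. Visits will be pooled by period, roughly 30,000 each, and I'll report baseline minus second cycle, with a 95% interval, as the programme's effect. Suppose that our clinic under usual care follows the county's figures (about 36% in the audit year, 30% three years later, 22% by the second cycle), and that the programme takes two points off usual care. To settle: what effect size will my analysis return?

Your subtraction spans about seven years, so it collects everything that changed prescribing during that time. On your assumptions, the clinic starts at 36% and would reach 22% by the second cycle without any programme. Taking off two more points gives an observed 20%. The background decline would need to be well under two points to be negligible, and here it is fourteen. The county's fall to 30% after three years shows that it was under way long before launch.

The routine handling steps deserve a look too. Removing duplicates and checking codes could shift the percentage if the old audit file was treated differently, and the two seven-month windows could cover different respiratory seasons. These might plausibly move the result by a point or a few, so match the definitions and calendar months, but nothing you describe suggests that they rival the trend. The one-month buffer does nothing to remove that trend, while pooling discards the monthly pattern that could help reveal it.

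The large sample also makes the wrong attribution look convincing. With 30,000 visits per period, the standard error of the difference is about 0.36 points. Allowing for clustering by prescriber would widen the interval, but would leave it centred on the same biased value.

Your analysis will return about 16 percentage points, with a nominal 95% interval of roughly 15.3 to 16.7. That is eight times the true effect, because fourteen points come from usual care and only two from the programme. Report it only as the change since the audit. To estimate the programme's effect, subtract the county's change over matching periods, which gives 16 minus 14, or 2 points. Better still, extract monthly clinic and county figures from two or three years before launch through both cycles, check that they ran in parallel beforehand, and fit a controlled interrupted time series.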